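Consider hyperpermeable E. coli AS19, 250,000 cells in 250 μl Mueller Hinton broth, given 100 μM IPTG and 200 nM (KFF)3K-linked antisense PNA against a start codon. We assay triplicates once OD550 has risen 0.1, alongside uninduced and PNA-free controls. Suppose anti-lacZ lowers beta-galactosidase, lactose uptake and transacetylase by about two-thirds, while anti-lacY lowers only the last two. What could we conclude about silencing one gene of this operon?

The telling detail is that anti-lacY leaves beta-galactosidase intact. The genes share one transcript in the order lacZ, lacY, lacA, so each PNA lowers its target and whatever lies downstream, while anti-lacY spares the gene upstream.

We might wonder whether a cationic peptide conjugate, in so permeable a strain, simply depresses growth or protein synthesis, which could make all three activities fall together. But both PNAs carry the same peptide at the same concentration, and a general poison would not spare beta-galactosidase in the anti-lacY cultures. Anti-lacZ would need a separate toxicity of its own that happened to match the downstream effect of anti-lacY. We also sample every culture after the same rise in density, roughly six or seven doublings from the inoculum, so slower growth would mainly delay the assay, with similar biomass being compared. General inhibition is therefore a poor explanation for this pattern.

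We can conclude that antisense silencing in this operon is polar. Blocking translation of one gene also reduces expression of those after it, here to about the same extent. Premature transcription termination, faster decay of untranslated mRNA or lost translational coupling could each contribute, and activity measurements do not distinguish among them. In practice, we cannot silence lacZ or lacY alone with these PNAs, and a phenotype caused by either could reflect loss of a downstream product.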